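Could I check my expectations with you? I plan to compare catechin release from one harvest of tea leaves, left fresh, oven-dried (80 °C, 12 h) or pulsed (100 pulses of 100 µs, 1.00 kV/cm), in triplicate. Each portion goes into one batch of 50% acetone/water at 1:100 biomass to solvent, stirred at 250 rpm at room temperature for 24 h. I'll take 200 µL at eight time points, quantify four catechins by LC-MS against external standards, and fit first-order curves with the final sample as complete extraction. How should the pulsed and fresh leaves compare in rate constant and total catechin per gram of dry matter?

Solvent extraction of tea is usually applied to dried, broken leaf, whose membranes are already disrupted and whose enzymes are largely inactive. Fresh leaf has intact membranes, a waxy cuticle and active polyphenol oxidase. Pulsing at 1 kV/cm should permeabilise many cells, easing the escape of vacuolar catechins without creating more of them.

One risk is that the 24-hour sample falls short of complete extraction, especially for fresh leaf, which would understate its total and inflate its fitted rate constant. However, 50% acetone itself destroys membranes, dissolves catechins well and is present in hundredfold excess, so little should remain in the liquid held by the tissue. A first-order process reaches 95% by 24 hours if its half-time is under about 5.5 hours, which is plausible for thin leaves in stirred solvent. Any shortfall is probably too small to reverse the comparison, and the last two time points will show whether the curve has levelled off.

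The other risk is oxidation, because pulsing lets catechins meet polyphenol oxidase. Pulsed leaves left in air could brown and lose an appreciable amount. No holding step is planned, though, and once the leaves are immersed, the acetone strongly suppresses the enzyme while the catechins are diluted away from it. With prompt transfer, losses should be modest.

The pulsed leaves should therefore show a higher rate constant than the fresh leaves, perhaps around twofold as a rough estimate, with about the same total catechin per gram of dry matter. The curves should separate most in the first few hours and converge towards 24 hours. Several of the eight samples should fall in that early period, the pulsed leaves should go straight into solvent, and both totals should be converted using the moisture content of a matched portion of leaf.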